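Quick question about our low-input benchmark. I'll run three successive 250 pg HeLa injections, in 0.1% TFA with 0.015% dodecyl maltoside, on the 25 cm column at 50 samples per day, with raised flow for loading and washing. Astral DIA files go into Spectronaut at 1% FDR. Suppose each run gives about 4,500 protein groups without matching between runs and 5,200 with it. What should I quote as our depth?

The instrument records fragment ions from whatever peptides elute, and Spectronaut judges whether they match a sequence. A 1% FDR limits false matches, but it does not establish that a correctly identified peptide came from the current injection. Human peptides left in the needle, valve or column would count just as well, which makes carryover worth considering with short washes.

Among these three injections, however, the source of carryover is only 250 pg of the same digest. Even at a rough, fairly pessimistic 1%, the next run would receive 2.5 pg, mostly of peptides it already contains. Changing the depth appreciably would probably take tens of percent more material. A preceding heavy load could supply that, since 0.1% of 200 ng is 200 pg, but none is described, and its residue should wash out to give falling counts. Three steady runs argue against it.

If no HeLa were injected, the TFA and dodecyl maltoside would be expected to yield keratins and a limited set of abundant or sticky residual peptides, far short of 4,500 protein groups. A solvent blank searched separately would document that floor. The detergent itself reduces adsorption losses and generally elutes late, so it should hide little.

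Matching has a larger effect on the number. It uses evidence from the other runs to support weak signals, adding 700 groups, or about 16%. That is a plausible gain among identical samples, where the peptides really should be present, but those identifications do not stand on one run alone.

The depth to quote is about 4,500 protein groups per run from 250 pg of HeLa digest at 50 samples per day and 1% FDR, rising to about 5,200 with matching across three replicates. Give the Spectronaut version and search settings alongside. Carryover between these injections warrants no discount.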